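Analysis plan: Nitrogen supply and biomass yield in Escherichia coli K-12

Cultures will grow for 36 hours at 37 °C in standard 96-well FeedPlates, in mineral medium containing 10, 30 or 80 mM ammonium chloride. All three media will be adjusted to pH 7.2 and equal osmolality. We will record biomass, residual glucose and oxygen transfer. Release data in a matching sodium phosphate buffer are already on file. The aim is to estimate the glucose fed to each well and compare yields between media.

We will first measure glucose release in each of the three media without cells. Ammonium lowers measurable delivery from this matrix, reaching about half at roughly 20 mM and then levelling off. The buffer data would therefore overstate the feed about twofold at 30 and 80 mM, and probably by less at 10 mM, distorting the comparison.

Three separate wells per medium will be assayed at 4, 8, 16, 24 and 36 hours, with evaporation corrected by weighing. For each medium, we will fit glucose mass as m = v × t + m0, where v is rate, t is time and m0 is the initial burst. Values above about 13 mg will be excluded as saturating. Predictions should match withheld wells within about 10%.

Yield will be biomass formed divided by calibrated supply minus residual glucose. Because uptake could lower ammonium enough to change delivery, we will flag cultures ending below 20 mM. We will call a culture glucose limited only if residual glucose is near zero and oxygen transfer reaches a low plateau after the batch phase.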